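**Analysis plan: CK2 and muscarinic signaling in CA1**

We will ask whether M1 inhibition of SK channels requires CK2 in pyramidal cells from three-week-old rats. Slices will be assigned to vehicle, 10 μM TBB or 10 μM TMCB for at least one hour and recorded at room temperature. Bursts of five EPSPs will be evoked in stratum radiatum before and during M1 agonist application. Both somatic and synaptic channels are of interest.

**Primary outcome.** Somatic CK2 dependence will be judged from apamin-sensitive current. EPSP decay is insufficient because both inhibitors lengthen it by roughly 20–40% without any agonist, and TBB slows it even during SK blockade. In TBB, the agonist's EPSP effect can disappear although it still suppresses about half of the somatic SK current.

**Acquisition.** Separate cells will undergo perforated-patch recording with 80 μg/ml gramicidin, in 1 μM TTX and 10 μM XE-991. We will apply 100 ms steps from −50 to +10 mV and measure the tail on returning to −50 mV. Measurements will be taken at baseline (B), in agonist (A) and in 100 nM apamin (R).

**Calculation.** Each cell will contribute F = (A − R)/(B − R). We will estimate each inhibitor's difference from vehicle with a 95% confidence interval. Movement of F toward 1 will support a requirement for CK2. Because this assay has never been compared with spine measurements, that inference will apply only to the soma.

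**Baseline comparison.** Published findings on the slowing are not uniform across laboratories, so we will check it locally. Pre-agonist decay will be compared with vehicle in milliseconds, at similar membrane potential and EPSP amplitude, against a margin fixed beforehand. Neither normalized decay nor input resistance reveals the shift. Finding one will not be taken to explain a lost response.

**Synaptic decisions.** If the interval excludes a meaningful shift, we will analyze normalized decay and confirm any block with a chemically unrelated inhibitor. If decay is slower or the estimate is imprecise, we will classify a lost response as inconclusive, suppress CK2 by another route and repeat the baseline comparison. If that route also slows decay, we will make no claim of synaptic CK2 dependence from the lost response.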